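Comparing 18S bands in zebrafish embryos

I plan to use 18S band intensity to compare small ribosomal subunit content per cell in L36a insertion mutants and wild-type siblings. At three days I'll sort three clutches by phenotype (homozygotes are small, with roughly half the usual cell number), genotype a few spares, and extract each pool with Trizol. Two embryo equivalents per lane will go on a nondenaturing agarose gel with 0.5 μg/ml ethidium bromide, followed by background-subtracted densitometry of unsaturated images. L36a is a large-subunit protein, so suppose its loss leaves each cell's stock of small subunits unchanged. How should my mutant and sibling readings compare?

Let's start with what sets the brightness of the band. Ethidium fluorescence tracks the mass of 18S RNA in the lane, and each small subunit contributes one molecule. So we can write the signal as embryos loaded, times cells per embryo, times subunits per cell, times recovery.

Now we fill that in. Both lanes hold two embryos' worth, and we have assumed equal subunits per cell, but the mutants have roughly half the cells. The sibling lane therefore contains twice as many cells as the mutant lane. For that to disappear, each mutant cell would need twice the usual stock, contrary to our assumption. Background subtraction and unsaturated images will simply report the difference faithfully, and genotyping won't correct it.

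We might also wonder whether fragments of unstable 28S RNA could run near 18S on a native gel. They would have to rival the mutant's whole 18S band to close the gap, which is unlikely because unassembled ribosomal RNA is generally cleared quickly.

So we should expect the mutant 18S reading to be roughly half the sibling reading, even with no change per cell. Taken at face value, that would wrongly suggest that losing L36a depletes small subunits. To get the comparison we want, we should count nuclei or measure DNA in an aliquot of each pool's homogenate before Trizol extraction, then divide the 18S signal by cell equivalents loaded. That corrected ratio should be near one. Normalizing to 28S or loading equal total RNA won't do the job, because both depend on the large subunits that the mutation is expected to deplete.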